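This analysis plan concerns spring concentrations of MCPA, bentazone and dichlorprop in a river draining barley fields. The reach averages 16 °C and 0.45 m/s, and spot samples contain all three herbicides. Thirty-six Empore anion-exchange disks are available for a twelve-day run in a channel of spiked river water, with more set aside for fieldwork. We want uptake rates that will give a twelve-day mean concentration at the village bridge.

**Assembly.** All quantitative disks will carry a 0.2 µm polyethersulfone membrane. Although bare disks accumulate herbicide faster, they can start to fail structurally after about seven days at this flow, which would leave our final samples barely workable. Bare exposures will be confined to screens of one to four days. As the failure time is poorly characterized, we will also inspect uncovered spares daily.

**Calibration.** Covered triplicates will be removed on days 1, 2, 3, 4, 6, 8, 10 and 12. Water will be renewed before 10% is cleared and assayed before and after renewal. Fitting M(t) = M∞(1 − exp(−kt)) will give each half-time as ln(2)/k. Rs will equal the mass-versus-time slope up to that point divided by mean water concentration.

**Field schedule.** A covered disk may be halfway to equilibrium by day six, so we provisionally plan two consecutive six-day exposures. A single exposure is acceptable only if every compound's slope remains essentially unchanged through day twelve.

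**Reporting.** We will calculate M/(Rs × t), average the periods, and document disk condition and replicate agreement.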